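A germ-free mouse carries about 3 g of caecum, a gut pouch whose contents a body scanner can partly mistake for fat. I gather that identical scans can hide a leaner animal, and that weighing dissected fat is safer.

Blots for DNA:RNA hybrids also read high, because the antibody recognizes double-stranded RNA too. Only signal removed by a hybrid-specific enzyme should count. Both measurements include more than their names admit.

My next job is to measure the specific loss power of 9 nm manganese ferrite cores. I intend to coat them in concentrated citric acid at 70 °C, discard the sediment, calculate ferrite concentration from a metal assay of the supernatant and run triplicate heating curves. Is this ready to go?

My "ferrite concentration" could be just as overinclusive, with dissolved metal in place of gut contents or RNA. Warm citric acid often leaves half of an iron oxide fluid's iron as complexes and fragments that are assayed but barely heat. For manganese ferrite that is only a suspicion, but it would make me underrate the cores.

I'll first measure a frozen aliquot of the finished fluid to 5 T, subtract diamagnetism and extrapolate the high-field line to zero field. Converting that moment to mass needs the specific magnetization of bare manganese ferrite of this size. A citrate-free control should agree with its metal assay. If only the citrate fluid falls short, I'll normalize its heating to magnetic mass.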